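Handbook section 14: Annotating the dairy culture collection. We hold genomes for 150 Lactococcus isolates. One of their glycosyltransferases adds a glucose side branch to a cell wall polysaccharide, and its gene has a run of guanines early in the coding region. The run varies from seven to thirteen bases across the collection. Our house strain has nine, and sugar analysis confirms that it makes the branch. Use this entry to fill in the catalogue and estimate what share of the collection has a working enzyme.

1. Make separate columns for reading frame and function. The run encodes part of the enzyme, so three extra bases preserve the frame but add an amino acid. Even one more glycine in a glycine run can abolish activity, and calling every in-frame allele ON may overcount working enzymes.

2. Calculate d = n − 9 for each length n. Nine is the reference because its activity has been demonstrated.

3. Predict ON where d is zero and the gene is otherwise identical, since the protein is the same.

4. Predict OFF where d is not divisible by three. This covers seven, eight, ten, eleven and thirteen. A very late frameshift might spare an enzyme, but this run is early.

5. Enter twelve as "in frame, function unresolved" and exclude it from the ON count. This step matters most, because all these isolates could be inactive. In a binary field, leave the value missing.

6. Report the predicted active share as A/150 to (A + U)/150, where A counts ON isolates and U counts unresolved ones. The width shows how much depends on the untested allele.

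7. Assay the branch in several independent twelve-base isolates, alongside the house strain and a frameshifted control. Recheck the run in the assayed cultures, because it can slip during growth.

8. Before accepting a negative, confirm that the polysaccharide backbone is present, because a working enzyme makes nothing without its acceptor. If isolates with the same allele disagree, examine the other pathway genes.

9. Call twelve ON if the branch is consistently present and OFF if it is consistently undetectable. Do not assume failure beforehand. The evidence for sensitivity to one codon comes from a single enzyme, and only the assay will show whether ours shares it.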